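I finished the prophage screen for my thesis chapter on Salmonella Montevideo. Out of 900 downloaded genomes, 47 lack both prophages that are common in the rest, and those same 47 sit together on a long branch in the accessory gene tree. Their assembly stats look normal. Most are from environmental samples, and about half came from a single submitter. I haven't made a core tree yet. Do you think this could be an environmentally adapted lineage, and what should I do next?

It could be a lineage, but adaptation is premature. Two prophages can contribute a hundred genes, enough to create that branch themselves, and one submitter may have repeatedly sampled one clone.

1. Rebuild the accessory tree without prophage genes and see whether the branch survives.
2. Confirm the serovar with SeqSero2 and SISTR's antigen call, since database and cgMLST labels can both hide a related serovar. If they conflict, build a tree of the disputed antigen locus with references for both serovars.
3. Build a core tree, including any such references. One clade supports a lineage, while scattered tips suggest repeated loss or an artefact.
4. Map reads to both prophages and look for intact, empty insertion sites. Annotate all genomes identically to exclude a batch effect.
5. Collapse near-identical isolates, then retest the environmental association without the main submitter.

If it holds across independent sites and years, call it environment-associated in the chapter. Claiming adaptation would need functional evidence, such as better desiccation survival.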